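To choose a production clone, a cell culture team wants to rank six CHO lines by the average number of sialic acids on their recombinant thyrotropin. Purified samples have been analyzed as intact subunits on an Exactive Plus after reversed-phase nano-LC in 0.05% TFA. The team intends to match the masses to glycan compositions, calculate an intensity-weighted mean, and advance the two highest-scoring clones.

The score is S = Σ(sᵢIᵢ)/ΣIᵢ, where sᵢ is the proposed sialic acid count of glycoform i and Iᵢ is its intensity. This assumes that each glycoform's signal lands at its own mass.

During electrospray, however, a fraction fᵢ retains TFA. Only (1 − fᵢ)Iᵢ stays in place, and the rest moves upward in steps of 113.993 Da. The loss would cancel if it were uniform and all assignments stayed correct. In practice, faint forms drop below detection and satellites can be mistaken for other compositions, potentially reordering the clones. We therefore need f near zero.

Raising the in-source collision voltage seems the natural route, yet an Exactive can show the same adduct level at 100 V as at zero. All Ion Fragmentation (AIF) acts in the gas-filled collision cell, on a different energy scale, and can remove the large majority at only 10 eV.

To measure progress, select high-, medium- and low-abundance reference forms. Total their three largest isotope peaks over their three largest charge states, then repeat at n × 113.993/z higher, with n from 1 to 3 and z the charge. Record the free intensity and the bound-to-free ratio over three injections.

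Now apply AIF at 10 eV. Where some subunit overlap is acceptable, also change completely to 0.05% difluoroacetic acid, bringing f close to zero. Diluted or blended TFA continues to bind. The new acid requires offsets of n × 96.002/z and freshly chosen charge states, roughly one higher. Doubling its concentration improves separation but can sacrifice minor forms.

Adopt whichever condition yields the most glycoforms with clean, unoverlapped isotopes above a preset cutoff, say 10,000, in all three injections.

Finally, fragmentation would itself lower S. Examine runs with and without AIF for added 291.095 Da sialic acid losses, even if charge distributions match. These expectations have a slim basis, so check in-source activation the same way. Then rerun all six clones identically and calculate S.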